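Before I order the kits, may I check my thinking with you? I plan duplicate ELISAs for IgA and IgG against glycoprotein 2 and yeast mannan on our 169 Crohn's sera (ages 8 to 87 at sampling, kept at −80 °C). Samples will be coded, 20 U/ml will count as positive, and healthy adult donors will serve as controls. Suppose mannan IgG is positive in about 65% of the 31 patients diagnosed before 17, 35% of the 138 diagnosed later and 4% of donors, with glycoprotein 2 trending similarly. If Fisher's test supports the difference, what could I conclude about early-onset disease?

The antibody begins with a patient's immune response, so youth itself might raise it regardless of disease, which adult donors cannot test. However, explaining a 30-point gap would require background positivity of very roughly half in young people, against 4% in adults. Healthy children are usually negative for mannan antibodies, and some early-onset patients may have been sampled as adults, so this is implausible.

From blood, the antibody passes into serum, freezer and well. IgG and IgA keep well at −80 °C, and washing and thresholding treat both coded groups alike, so no step should selectively lose late-onset antibody. What the final count does leave behind is clinical history. Ileal involvement and disease duration may differ between groups and could account for part of the gap, although that would explain the association without making it false.

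About 20 of 31 against 48 of 138 gives an odds ratio near 3.4. The supported conclusion is that, in this cohort, Crohn's disease diagnosed before 17 is associated with more frequent mannan IgG positivity. Glycoprotein 2 remains suggestive unless its own comparison holds. Ordering the kits is reasonable, with location and duration recorded, but the result would not establish a distinct mechanism or show that antibodies preceded onset.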